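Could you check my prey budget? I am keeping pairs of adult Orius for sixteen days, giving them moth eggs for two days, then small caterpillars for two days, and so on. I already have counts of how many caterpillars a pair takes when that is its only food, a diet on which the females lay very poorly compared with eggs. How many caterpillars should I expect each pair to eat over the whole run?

Your bugs will enter each caterpillar period well fed, so they can largely wait for the next eggs, apparently on reserves. Your existing counts come from undernourished animals. Multiply them by about 0.3 per caterpillar period, then by 0.5 for the schedule. Expect roughly 15% of sixteen days' caterpillar-only consumption, where simply halving would predict 50%.

The 0.3 rests on limited evidence, so pilot several cycles, counting survivors at each change and correcting for losses in predator-free dishes. Still offer a surplus, and rear enough for everything you offer.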